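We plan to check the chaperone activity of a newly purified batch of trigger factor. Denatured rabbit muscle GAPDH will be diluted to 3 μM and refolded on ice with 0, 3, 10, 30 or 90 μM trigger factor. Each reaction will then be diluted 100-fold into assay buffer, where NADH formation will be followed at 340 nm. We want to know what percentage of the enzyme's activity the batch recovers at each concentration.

Yield will be calculated from the steepest linear segment of each trace. Under these conditions, GAPDH becomes active after a lag that lengthens with trigger factor concentration, despite the dilution. The chaperone holds largely folded monomers, and its binding competes with their assembly into active tetramers. Initial rates would miss the later activity and could make a good batch look poor.

1. We will set the recording time with a pilot on the 90 μM reaction, starting with 30–60 minutes and continuing until the slope stops rising. This window has not been validated, so we will watch for flattening from substrate depletion or product accumulation.

2. We will record every reaction for that time, alongside the same amount of native GAPDH.

3. We will fit the steepest sustained straight stretch after the upward curve. Traces that are straight from the outset will be fitted from the start.

4. We will calculate yield (%) = 100 × refolded slope / native slope.

5. Because this yield can still fall at high trigger factor, we will test the chaperone carried into the assay. One low-concentration reaction that still shows a lag will be split between two assays. One will receive enough trigger factor to reach 0.9 μM, our highest carryover. Native enzyme will be treated likewise, and all four traces will run to a steady slope. Any change in the native slope will indicate a direct effect on activity.

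The split reaction will determine how we report the batch. If the addition changes nothing, we will look to the refolding step for the cause of any remaining fall. If it lowers the final slope, we will repeat the assays with 0.9 μM trigger factor in all of them, or give the yields as lower bounds. If it only prolongs the lag, we will report the steepest-segment yields as recoverable activity.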